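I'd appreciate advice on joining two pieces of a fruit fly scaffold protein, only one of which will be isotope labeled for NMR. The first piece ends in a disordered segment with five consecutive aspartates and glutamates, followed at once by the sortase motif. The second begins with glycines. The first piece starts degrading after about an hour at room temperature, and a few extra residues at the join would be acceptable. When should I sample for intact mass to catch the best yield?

With this design, there may be no good moment. An acidic run adjoining the motif can slow the enzyme even in a mobile chain, so your fragment could decay long before it finishes reacting.

Rebuild it with a ten-residue glycine-serine spacer between that run and the motif, and leave a glycine after the motif as usual. With abundant partner, this can bring ligation down to something like half an hour. A lone glycine would be closer to native, but needs hours that your fragment does not have.

That estimate comes from sparse evidence with a small partner in roughly 200-fold excess. A protein partner at lower excess may join more slowly or less fully, so pilot the real pair at preparative concentrations and room temperature. Sample every 30 minutes, adding a few earlier points given the instability.

From each deconvoluted spectrum, estimate conversion as joined protein divided by the sum of joined, unreacted and hydrolyzed first fragment, including their adducts. Confirm it on a gel, since differently sized proteins ionize differently. Stop when product no longer increases, and compare its NMR signals with a native control.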